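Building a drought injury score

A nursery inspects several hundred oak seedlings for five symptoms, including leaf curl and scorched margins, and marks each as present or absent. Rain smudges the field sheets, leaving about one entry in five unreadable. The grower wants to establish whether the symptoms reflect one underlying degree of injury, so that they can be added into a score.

It is tempting to replace each smudge with the likeliest value for that seedling and symptom. Doing so turns probabilities into certainties, and even after refitting, the Q1 fit test may reject a true Rasch model much or most of the time.

Instead, fit the readable entries alone by marginal maximum likelihood. If filling is necessary, draw "present" with probability 1/(1 + exp(δ − θ)), for symptom difficulty δ and injury θ, in seedlings with most entries readable. Either route keeps false rejection much nearer its nominal level. Exact rates are uncertain, so simulate your own design.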